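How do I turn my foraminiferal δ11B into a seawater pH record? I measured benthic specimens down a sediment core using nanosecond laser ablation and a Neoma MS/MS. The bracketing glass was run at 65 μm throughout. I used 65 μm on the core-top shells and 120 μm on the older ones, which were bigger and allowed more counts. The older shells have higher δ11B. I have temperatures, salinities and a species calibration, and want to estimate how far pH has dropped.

Remeasure the older shells with the same beam diameter as the glass before calculating pH. On this instrument, a sample beam wider than the standard's tends to raise δ11B. Higher δ11B converts to higher pH, so your settings could exaggerate the decline or create it entirely. Do not assume your estimate is conservative because plasma loading predicts low values. That expectation comes from older instruments.

Run everything at 65 μm if the signal allows. Otherwise enlarge both beams, keeping them within 10 μm, with the same fluence, repetition rate and mode. Keep the diameters equal even if the shells ablate faster, since balancing ablated mass works less well here. Confirm that secondary carbonates match their accepted values within combined uncertainty.

To gauge the problem, measure a homogeneous carbonate three times each at 65 and 120 μm against 65 μm glass, and calculate bias = δ11B(120) − δ11B(65). This check matters because the effect rests on limited evidence. Its size depends on material, so do not simply subtract it from your foraminifera.

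Then apply your species calibration to the new measurements and calculate pH.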